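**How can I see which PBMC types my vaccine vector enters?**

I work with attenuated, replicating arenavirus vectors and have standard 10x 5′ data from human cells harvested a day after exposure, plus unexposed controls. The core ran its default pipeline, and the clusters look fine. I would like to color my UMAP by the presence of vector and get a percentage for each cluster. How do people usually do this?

**Best answer**

Ordinary 10x 5′ libraries readily pick up LCMV and Pichinde vector RNA, despite its lack of poly(A) tails. You may hear that oligo-dT cannot work and that you need a custom preparation, but it does work, for reasons that remain unclear. Your core's default reference simply gave those reads nowhere to map.

Put the NP, GP, L, Z and transgene coding sequences into the host FASTA and GTF, with an exon entry for each. Run `cellranger mkref`, then recount every sample, including controls. Color a cell positive if its summed vector count is at least one. Your percentage is 100 × positive cells / total cells, calculated per cluster and donor.

At a multiplicity of one, anticipate signal in about a third of monocytes, a fair share of dendritic cells and hardly any T or NK cells. Controls should have none. Also look at empty droplets and lymphocytes from the exposed samples, and increase the threshold if ambient RNA is evident.

Some infected cells may be missed, and positive ones are not necessarily making virus. Save custom primers for persistently weak signal in demonstrably infected cultures.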